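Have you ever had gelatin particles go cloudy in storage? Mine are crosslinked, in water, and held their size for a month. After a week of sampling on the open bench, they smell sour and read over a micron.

A sour smell after open sampling almost certainly means microbial contamination, as even crosslinked gelatin is good food. The micron reading probably reflects microbes and aggregates.

1. Disinfect and discard the batch, since filtering won't remove endotoxin or undo degradation. Treat that week's results as suspect.
2. If you want confirmation, first check a drop by phase contrast or streak it on agar.
3. Wash the next batch into sterile water, divide it into single-use aliquots in a hood, and store at 4 °C.

For sizing-only aliquots, 0.02% sodium azide prevents growth, but it is toxic and must stay out of cell work. For longer storage, freeze-dry with 5% trehalose. A stable first month suggests the formulation itself is fine.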